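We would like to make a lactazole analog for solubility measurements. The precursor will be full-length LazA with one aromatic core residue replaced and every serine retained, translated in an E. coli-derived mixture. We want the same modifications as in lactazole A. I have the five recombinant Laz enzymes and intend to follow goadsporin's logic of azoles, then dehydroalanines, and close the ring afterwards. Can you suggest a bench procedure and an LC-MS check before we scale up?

Test the timing of addition before committing to it. On wild-type LazA, your route mainly gives Dha4-lactazole, which has an extra dehydration. Supplying dehydratase and LazC jointly after the azoles gives Ser10-lactazole, which is missing one. Authentic lactazole A forms with under 1% of such products when everything is present initially, so that condition belongs in your pilot.

1. Divide one translation into three 2.5 µL portions. Translate wild-type LazA separately as a control.
2. Prepare the complete mix: LazB, LazC and LazF at 2 µM each; LazD, LazE and Streptomyces glutamyl-tRNA synthetase at 1 µM each; 10 µM Streptomyces tRNA-Glu; 5 mM ATP; 10 mM MgCl2; and 1 mM DTT, all in 50 mM Tris, pH 8.0.
3. Add 12.5 µL to the first portion and to 2.5 µL of the control. Hold both at 25 °C for about 16 hours.
4. Treat the second portion with LazDEF until the azoles have formed, then supply LazB, LazC, tRNA and synthetase together.
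5. Handle the third like the second, but withhold LazC until dehydration has taken place. Match final concentrations and total dehydratase exposure across the tubes, counting the time after LazC goes in.
6. Extract chromatograms for the analog's calculated mass and for 18 Da either side, which is 9 m/z units for doubly charged ions. Check the modification pattern by MS/MS.
7. Confirm that the control gives m/z 701.20, matches authentic lactazole A in retention and fragmentation, and shows almost nothing at 692.20 or 710.20.

Is the complete mix certain to work for your analog? No. Whether variants share the wild type's response to timing remains an open question, and staging does work well for most minimal-scaffold precursors with randomized inserts. Run all three schedules and scale up the one that gives your intended analog most cleanly.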